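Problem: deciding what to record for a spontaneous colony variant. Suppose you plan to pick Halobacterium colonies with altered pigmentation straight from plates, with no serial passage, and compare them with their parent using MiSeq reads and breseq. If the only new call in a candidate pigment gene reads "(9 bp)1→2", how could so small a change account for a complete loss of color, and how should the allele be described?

Describing this allele as three extra amino acids could miss a gene interrupted by a kilobase or more of DNA. In Halobacterium, breseq can report an entire insertion sequence as nothing more than the short target that the element duplicates on arrival. Picking colonies directly changes nothing about how those reads are interpreted. Slippage produces real 9 bp duplications too, so the notation does not decide between the two structures.

Action: Mark the allele as a probable insertion. Design primers in unique DNA on either side, 19–22 bases long with 40–60% GC. Run a 50 μl PCR with AmpliTaq Gold 360 Master Mix and GC enhancer according to the package insert, and load 10 μl on a 1% agarose gel. A simple duplication gives a band at practically the reference length, whereas an element adds about a kilobase or more.

Purify the product and Sanger-sequence it from both ends to identify the added DNA and its flanking repeat. Name the allele from that sequence, and until then record it as "probable insertion sequence in candidate pigment gene."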